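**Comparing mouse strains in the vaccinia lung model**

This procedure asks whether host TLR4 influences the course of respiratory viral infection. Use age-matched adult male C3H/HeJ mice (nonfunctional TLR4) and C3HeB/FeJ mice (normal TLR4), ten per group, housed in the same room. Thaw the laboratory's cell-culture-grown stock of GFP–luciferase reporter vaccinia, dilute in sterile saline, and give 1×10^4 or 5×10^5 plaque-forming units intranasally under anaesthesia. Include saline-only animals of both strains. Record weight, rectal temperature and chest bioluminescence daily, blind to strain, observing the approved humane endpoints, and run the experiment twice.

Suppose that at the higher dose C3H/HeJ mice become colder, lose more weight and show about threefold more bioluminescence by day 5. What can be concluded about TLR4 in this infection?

My first thought is that these strains differ in their response to endotoxin, so contamination of the inoculum could stimulate protective inflammation in the controls alone. How much would they receive? Assuming a typical stock of roughly 10^8 to 10^9 plaque-forming units per mL, the high dose contains 0.5 to 5 microlitres of it. Even at 10 endotoxin units per mL, which is generous for clean cell culture, that is about 0.5 to 5 picograms. Appreciable lung inflammation generally takes nanograms to micrograms. The stock would have to be hundreds to thousands of times dirtier, so I don't find this a persuasive explanation for a difference five days into a replicating infection.

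Next I wonder whether the light really tracks virus. Luciferase depends on substrate delivery, oxygen and temperature, and the mutant mice are colder. But cooling and poor perfusion should, if anything, reduce their signal. A threefold increase, alongside greater weight loss and hypothermia, fits poorer viral control, and lung plaque titres would put a number on it.

I also have to allow that these are separately maintained substrains with differences beyond Tlr4, including the sst1 locus, which affects interferon regulation. I can't exclude a contribution from background. Still, they are closely related, and loss of an innate receptor is a large, known defect that fits the result. A Tlr4 knockout with littermate controls would make the attribution firm.

I would conclude that the result supports a protective role for TLR4 in pulmonary vaccinia infection, limiting viral burden and illness at the higher dose in these males, with the usual reservation about substrain background. It does not show that TLR4 recognises the virus directly, since molecules released from damaged lung could also activate it.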